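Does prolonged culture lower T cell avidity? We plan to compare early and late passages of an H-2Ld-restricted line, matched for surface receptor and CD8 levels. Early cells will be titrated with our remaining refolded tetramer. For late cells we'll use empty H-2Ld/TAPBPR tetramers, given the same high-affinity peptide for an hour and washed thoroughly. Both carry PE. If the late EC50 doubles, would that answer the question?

Best answer: Receptor downregulation is what people will suggest first, but you are matching surface levels.

Notice, though, that your second reagent has to shed a scaffold before it is finished. A scaffold that keeps a site open can also make ligand binding sluggish, and buffer changes won't strip it off while it remains bound. The result is less working reagent than the label claims.

If TAPBPR lingers on your H-2Ld, the late cells will seem to need more tetramer, and you'll attribute a preparation defect to culture. I can't say that it does linger, because alleles differ. However, on H-2Dd it outlasts an hour with high-affinity peptide and exhaustive washing, pushing the EC50 up about 2.5-fold. That would be enough to produce your entire effect.

Treat H-2Ld as slow until shown otherwise. Load with a tenfold molar excess overnight at 4 °C, block with biotin, and wash on a 100 kDa filter. Run this beside one-hour and no-peptide samples on SDS-PAGE. A 45–50 kDa band in the one-hour lane would confirm the suspicion, and it should be gone from the overnight lane. Once it is, titrate both passages with that same preparation.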